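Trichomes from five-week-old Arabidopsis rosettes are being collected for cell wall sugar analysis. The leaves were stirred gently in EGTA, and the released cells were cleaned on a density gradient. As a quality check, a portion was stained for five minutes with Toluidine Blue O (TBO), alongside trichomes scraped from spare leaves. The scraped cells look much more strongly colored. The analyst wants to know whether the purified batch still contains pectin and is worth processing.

Begin with what produces a positive cell. Its wall must contain acidic polysaccharides, and enough dye must reach them before observation. As a simple model, write

F(t) = P × A(t).

Here F(t) is the fraction scored positive at time t, P is the fraction with enough stainable material, and A(t) is the share of those cells that the dye has adequately penetrated.

A low F can thus come from a low P or a low A. Harsh handling probably opens the wall, although this is unproven. Vortexed trichomes mostly color in five minutes, whereas stirred ones are mostly pale then and colored after an hour. A gradient does not remove that lag. The scraped cells' head start therefore cannot show that they hold more pectin.

F approaches P only as A approaches one, which leads to the following procedure.

1. **Give stirred trichomes at least an hour.** Wash them into phosphate-buffered saline, move 20 µL with a cut tip, add 20 µL of 0.02% (w/v) aqueous TBO, and incubate in darkness. The resulting 0.01% is conventional and has not been optimized.
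2. **Measure F.** Rinse briefly if needed, mount in water or buffer, and count pinkish purple, faint and clear cells under bright field. Divide the pinkish purple count by the total.
3. **Find where F levels off.** The hour rests on qualitative evidence, so test 5, 30, 60 and 120 minutes before final scoring. Apply one time that lies on every group's plateau.
4. **Exclude failed dye.** A vortexed aliquot should color promptly.
5. **Check for pectin independently.** Stain another aliquot with Ruthenium Red. Red walls alongside pale TBO staining mean that pectin is present and the TBO conditions need adjustment.

Only weakness in both Ruthenium Red and prolonged TBO points to depletion, which needs chemical confirmation. Because a wall can lose some pectin and still score positive, a high F does not establish complete retention.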